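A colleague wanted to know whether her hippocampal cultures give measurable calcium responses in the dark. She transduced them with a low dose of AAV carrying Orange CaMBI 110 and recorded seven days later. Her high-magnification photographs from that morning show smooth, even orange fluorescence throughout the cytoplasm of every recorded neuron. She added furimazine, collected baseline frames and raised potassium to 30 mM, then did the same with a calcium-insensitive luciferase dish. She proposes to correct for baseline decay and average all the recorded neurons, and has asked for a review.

A hasty verdict based on the date alone would throw away sound recordings. Day 7 is a concern when Orange CaMBI 110 is overexpressed and has gathered into puncta. Such cells remain fluorescent but give little bioluminescence and fail to respond, which pulls an average down. With high viral doses, this can be widespread by day 5, although the timing is only loosely established. Her photographs settle the matter for these cultures, because the sensor was diffuse in every recorded neuron on the day of recording. She should keep all the cells and proceed as she proposed.

1. Outline each soma and a nearby empty region. Subtract the mean background from the mean cell signal in every frame to obtain L(t).
2. Fit each cell's frames before stimulation to B(t) = (B₀ − P)exp(−kt) + P, with initial brightness B₀, plateau P and decay rate k. This describes the ordinary fading caused by furimazine consumption during a short recording.
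3. Check that the curve follows the baseline, extend it through the stimulation period, and calculate L(t)/B(t) − 1. A value of zero means that the cell is as bright as it would have been without stimulation.
4. Take each cell's peak within the same interval after potassium addition. Average within dishes, and then summarize across dishes.
5. Process the luciferase control identically. It should barely change, whereas the sensor cells should brighten. A similar jump in both would suggest an effect of adding the solution.
6. Report the viral dose, recording day and number of cells, along with a representative fluorescence photograph.

Modest responses would be no reason to repeat the work, since even the purified sensor's full range may be only about threefold. Her analysis is appropriate as it stands, and she needs neither an earlier session nor additional exclusions.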